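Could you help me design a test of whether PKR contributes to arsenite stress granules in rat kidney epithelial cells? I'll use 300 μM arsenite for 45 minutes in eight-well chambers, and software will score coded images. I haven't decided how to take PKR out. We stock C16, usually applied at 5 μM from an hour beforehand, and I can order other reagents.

Most people would worry about subjective granule counting, but your automated, coded scoring covers that. I'm more concerned about measuring a protein's contribution by what one drug removes. If the drug also disturbs something else that the outcome needs, both effects are booked to one protein. In DNA replication work, mirin is used to stop reversed forks being degraded, but it may also encourage their formation, so recovery with mirin can exaggerate degradation.

With C16, you could similarly find PKR essential for a response driven mainly by HRI. Under your conditions it leaves few or no granules while eIF2α phosphorylation is undiminished, so knowing the stressor's kinase won't predict the result. It also brings HuR and TIA-1 out of the nucleus, as actinomycin D does. These proteins may keep untranslated mRNA dispersed, although that link is only correlative.

I would deplete PKR genetically and verify the loss. Score granules with endogenous YB-1, and blot phospho-eIF2α alongside. If you want a drug arm too, vary dose and pretreatment time, staining HuR with and without arsenite. Plot granule signal against HuR's nuclear-to-cytoplasmic intensity ratio. Lower doses aren't known to avoid the problem, so accept a condition only if it inhibits PKR while leaving that ratio at the vehicle level.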